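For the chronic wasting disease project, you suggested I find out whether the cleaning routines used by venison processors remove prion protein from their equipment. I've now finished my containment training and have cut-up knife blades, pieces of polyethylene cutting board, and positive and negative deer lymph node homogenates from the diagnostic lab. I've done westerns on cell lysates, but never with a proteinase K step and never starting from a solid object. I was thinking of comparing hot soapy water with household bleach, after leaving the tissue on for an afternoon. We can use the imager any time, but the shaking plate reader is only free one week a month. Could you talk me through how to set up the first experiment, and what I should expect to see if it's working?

Start with westerns, and first check that you can recover signal from uncleaned pieces.

1. Digest both homogenates with 50 µg/mL PK for an hour at 37 °C, stopping with 2 mM Pefabloc. Choose your strongest positive, using an antibody recognising the deer PrP core.
2. Dry 20 µL of 10% homogenate onto each piece for four hours.
3. Compare uncleaned, water, soapy water (50 °C) and fresh 40% household bleach (about 20,000 ppm), using five-minute soaks and triplicates of each material. Include pieces coated with negative tissue, and no-PK controls for both tissues.
4. Rinse equally, quenching bleach with thiosulfate so it can't destroy the PK. Treat all washes as prion waste.
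5. Cover with minimal lysis buffer, digest with shaking, stop, then add concentrated sample buffer and heat together for ten minutes at 95 °C.
6. Blot alongside threefold dilutions of the starting homogenate.

Digested positive homogenate should show three bands at roughly 19–30 kDa, while digested negatives should be blank. Uncleaned positives may look similar, but PrP digested on steel can stay at the undigested 25–35 kDa. Deer tissue may differ, so check your blades, and count such bands as contamination if negative blades show clear PrP without PK and none with it. I'd expect soap to reduce the signal and bleach to reduce it much further, with scored polyethylene probably harder to clean.

If uncleaned pieces are faint, concentrate the digest by phosphotungstate precipitation. A blank lane only means below detection, so freeze swabs from duplicate pieces for RT-QuIC, which is far more sensitive, during your plate reader week.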